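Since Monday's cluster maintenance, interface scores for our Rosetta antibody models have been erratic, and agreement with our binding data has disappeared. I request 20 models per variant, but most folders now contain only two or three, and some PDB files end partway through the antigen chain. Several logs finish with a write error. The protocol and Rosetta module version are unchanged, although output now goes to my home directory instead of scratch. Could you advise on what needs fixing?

You have most likely hit your home directory quota. Failed writes would explain the missing models, and truncated antigen chains make interface scores meaningless.

1. Check `quota -s` or your cluster's equivalent, including the file count limit. "Disk quota exceeded" in the logs confirms it.
2. Send output and logs back to scratch, or to project storage.
3. Rerun everything produced since Monday in fresh folders, since Rosetta can mistake truncated files for finished jobs. Start with one previously scored variant to confirm that its scores return to their old range.
4. Before scoring, require 20 models per variant, each with the expected residue count in every chain.

If you are under quota, or writes also fail on scratch, send the administrators the errors and job IDs, as maintenance may have left a filesystem problem.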